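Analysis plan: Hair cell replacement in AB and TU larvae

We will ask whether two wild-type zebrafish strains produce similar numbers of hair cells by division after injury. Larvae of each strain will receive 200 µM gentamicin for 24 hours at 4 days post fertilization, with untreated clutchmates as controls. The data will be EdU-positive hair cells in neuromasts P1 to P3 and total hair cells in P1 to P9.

Labeled hair cells arise when precursors copy their DNA during the pulse and their progeny mature and survive, so every count reflects its schedule. Working experience indicates that the conventional pulse after washout can leave treated larvae looking like controls despite real regrowth.

We will therefore begin by giving treated and untreated larvae of each strain 500 µM EdU for 24 hours, either alongside gentamicin or from its removal, followed by a 48-hour chase. If only one window reveals a treatment-related excess, we will adopt it. If both do, labeling will cover both. Should neither, we will verify cell loss, recovery and EdU staining. If clutches are too small for this stage, we will label alongside gentamicin and attribute the counts to precursors labeled during exposure.

Each group will contain about ten larvae per fixation, including a fixation at washout. Each larva will contribute one average per neuromast. We will compare the strains, on the same schedule, by their treated-minus-control difference in labeled hair cells and by their gain in total hair cells over the washout mean.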